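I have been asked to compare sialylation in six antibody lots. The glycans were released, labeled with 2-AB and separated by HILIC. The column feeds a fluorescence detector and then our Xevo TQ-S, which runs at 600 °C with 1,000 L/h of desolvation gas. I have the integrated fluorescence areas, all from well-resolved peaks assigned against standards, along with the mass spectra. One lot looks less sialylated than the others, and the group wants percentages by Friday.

Sialylated species can shed sialic acid in a heated electrospray source, so ion counts can understate them. If I were quantifying glycopeptides by MRM, this much heat and gas would worry me even with a flat cone ramp, and I would tune both, along with capillary voltage, against measured loss. My areas come from fluorescence, though, recorded before anything reaches the source. Spraying and drying cannot have changed them. I will leave the settings alone, divide each area by the total glycan area, and compare the lots against our usual assay precision.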